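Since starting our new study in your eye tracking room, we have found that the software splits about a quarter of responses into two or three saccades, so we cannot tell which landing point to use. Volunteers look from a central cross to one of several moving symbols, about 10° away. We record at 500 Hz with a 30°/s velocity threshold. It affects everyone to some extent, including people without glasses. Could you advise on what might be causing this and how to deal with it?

My best bet is that the software is counting the wobble at the end of a saccade as a new movement. Video trackers follow the pupil, which oscillates briefly after the eye stops and can easily cross 30°/s again. Some of your extra saccades may also be real, and the gaps between them will tell you which. Plot position and velocity for about 20 split trials from several volunteers.

Wobble appears as a small movement, usually under 1° and often reversing direction, within about 40 ms of the main saccade. Merge these events with the main one, and take the landing point as the median position over about 20 ms once the trace settles.

Real second saccades usually follow a clear pause of around 100 ms or more. Small ones towards the same symbol are normal corrections, since 10° saccades tend to undershoot and the symbol keeps moving. Large ones towards another symbol suggest a change of choice. Keep both separate from the first saccade, and use the first landing to measure aiming, or the last to measure final choice.

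If the extra events instead occur while the eye is following the symbol, pursuit plus noise is probably crossing your threshold, especially with symbols moving faster than about 15 to 20°/s. Smooth velocity over about 10 ms, and either raise the threshold to 40 or 50°/s or add an acceleration criterion. If they also appear during steady fixation, the problem is tracking noise, so check camera focus, pupil threshold and stray sunlight, and try a brighter background to shrink large pupils.

For a default rule, I would merge first, then take the first saccade that leaves the cross and exceeds 3°, comparing its landing with the symbol's position at that moment. Check this by eye on 50 trials and apply it to every condition. Provided you saved the raw samples, you should not need to retest anyone. Avoid discarding split trials, as that could selectively remove the harder ones.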